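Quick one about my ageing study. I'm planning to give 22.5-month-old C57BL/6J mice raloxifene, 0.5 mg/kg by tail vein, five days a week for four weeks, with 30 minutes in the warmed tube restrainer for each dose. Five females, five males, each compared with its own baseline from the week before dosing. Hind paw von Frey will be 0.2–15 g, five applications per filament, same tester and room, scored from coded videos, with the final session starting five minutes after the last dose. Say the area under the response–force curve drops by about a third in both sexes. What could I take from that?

A smaller area means fewer withdrawals, but your final session starts five minutes after half an hour of warm restraint and an injection, and the baseline has neither. Restraint can suppress withdrawal for tens of minutes, plausibly by a third in both sexes. Twenty exposures might blunt that, but you can't count on it, and coded videos won't remove it.

Add randomised vehicle mice of both sexes with identical restraint and injections, and test about a day after dosing if you're after a lasting effect. As it stands, you could say that the mice responded less after the whole procedure, but you couldn't attribute that to raloxifene.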